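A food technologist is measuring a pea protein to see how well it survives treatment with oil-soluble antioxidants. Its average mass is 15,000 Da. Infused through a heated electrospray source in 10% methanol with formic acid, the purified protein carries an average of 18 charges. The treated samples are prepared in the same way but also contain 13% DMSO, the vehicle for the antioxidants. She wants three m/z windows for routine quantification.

**Question 1. Where should she expect the envelope?**

She should expect it near 15+ or 16+, because 18 multiplied by 0.85–0.9 gives 15.3–16.2. In heated sources, about 5–15% DMSO can reduce charge, by two to three units at the upper end. Windows around 18+ could miss much of the signal.

**Question 2. Shouldn't a low-volatility additive raise the charge, or at least leave an acid-unfolded protein alone?**

Neither is assured. DMSO does become enriched as droplets shrink, but moderate amounts are thought to compact even unfolded chains. That explanation is inferred, and laboratories report differing effects, so she should check by spraying the protein with and without DMSO.

**Question 3. How does she settle the windows?**

She records a full spectrum in the actual 13% DMSO solvent with her final source settings. She adds the intensities of each run of three consecutive charges and takes the largest total, confirming that it includes the tallest peak. If 15+ to 17+ wins, m/z = M/z + 1.007 places the windows at 1001.0, 938.5 and 883.4.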